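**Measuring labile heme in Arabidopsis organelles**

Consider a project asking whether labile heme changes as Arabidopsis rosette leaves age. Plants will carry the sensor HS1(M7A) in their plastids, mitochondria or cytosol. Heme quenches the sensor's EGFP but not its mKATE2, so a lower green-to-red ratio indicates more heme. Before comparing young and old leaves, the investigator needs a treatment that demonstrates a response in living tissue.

The treatment of choice acts through the leaf's own biosynthesis. In Arabidopsis leaf plastids and mitochondria, the precursor 5-aminolevulinic acid (ALA) increases labile heme, while gabaculine, which inhibits ALA formation, decreases it slightly. ALA should therefore carry most of the validation. Supply 0.5, 1 or 2 mM in 20 mM Tris, pH 7.4, for 24 hours in darkness. Start gabaculine at 125, 250 or 500 µM in PBS for 24 hours. Each requires a buffer control.

Adding hemin seems more direct, but in Nicotiana benthamiana discs a surfactant-free 0.5 mM bath leaves a sound HS1(M7A) sensor without a detectable response. That outcome is not uniform across laboratories, and it does not settle what happens in Arabidopsis.

To find out, expose equally aged discs from the cytosolic line to 0.5 mM hemin, 1 mM ALA or the corresponding vehicles for 24 dark hours. Include briefly hemin-dipped discs to control for surface light absorption, then rinse and image the disc interiors. Accept hemin if its ratio is repeatedly below vehicle and dip. Examine the assay if both compounds fail, and use ALA and gabaculine if only ALA succeeds.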